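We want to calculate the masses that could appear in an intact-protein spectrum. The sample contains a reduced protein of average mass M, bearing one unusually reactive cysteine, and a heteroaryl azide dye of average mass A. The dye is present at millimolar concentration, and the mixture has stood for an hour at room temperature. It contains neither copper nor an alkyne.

Most people would predict M alone, since no click reaction is possible. However, the thiol can attack the azide under these conditions. Joining them gives M + A, and releasing one nitrogen molecule leaves a sulfenamide at M + A − 28.01 Da. Protein can also appear with one sulfur atom missing, possibly through gas-phase breakdown of that adduct, giving M − 32.06 Da. Search a window covering both products and M. This arithmetic gives positions, not abundances, and the evidence is narrow, so confirm that blocking the thiol prevents both products.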